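Mill invoices, checked against interviews, are meant to count the dairy herds given antimicrobials in feed. I've been reading that the two can match perfectly and still fall short. Premixes sold by veterinarians never reach a mill's books, and producers leave them out too, possibly forgetting brief treatments.

My other reading was on grinding a delicate drug with a carrier. Melting behaviour, diffraction and infrared spectra can all look right after much of the drug has been lost, probably to heat and shear. None establishes how much survives. In both cases, I'd be reassured by several witnesses who all overlook the same thing.

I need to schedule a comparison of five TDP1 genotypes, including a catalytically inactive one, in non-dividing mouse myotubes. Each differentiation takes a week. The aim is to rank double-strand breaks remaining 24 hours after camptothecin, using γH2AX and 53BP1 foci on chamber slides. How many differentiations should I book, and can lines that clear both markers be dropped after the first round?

That shortcut treats my markers as separate witnesses, though one signalling pathway produces both. Unflagged breaks would be my veterinary premixes, and a clean nucleus my convincing powder. More replicates would only tighten an underestimate, and I might discard the most defective line first.

In at least one quiescent cell background, inactive TDP1 clears most foci while leaving more breaks than a variant whose foci stay. The mechanism is unsettled, and I can only suspect it in myotubes.

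So the apparently repaired lines stay in, and every genotype gets a physical break assay. I'll book a pilot to get neutral comets working on myotube nuclei, starting at 25 µM for an hour, then three independent differentiations. Each needs untreated, washout and 24-hour samples, with vehicle controls and matching foci slides. I'll rank on vehicle-subtracted tail moment at 24 hours.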